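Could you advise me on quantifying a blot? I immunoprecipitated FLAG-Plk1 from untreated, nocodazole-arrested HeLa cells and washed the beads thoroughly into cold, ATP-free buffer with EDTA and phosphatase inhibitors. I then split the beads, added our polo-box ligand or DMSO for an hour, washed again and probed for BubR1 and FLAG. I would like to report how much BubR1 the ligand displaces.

Your BubR1 signal will serve. Divide background-subtracted BubR1 by FLAG to get R, then report displacement as 1 − R(ligand)/R(DMSO).

BubR1 can exaggerate inhibition when living cells are dosed, probably because inhibiting Plk1 weakens the Cdk1 activity that maintains its docking site. That situation calls for phospho-PBIP1 and a compound-resistant bait, although findings differ between labs. Your ligand met only washed complexes without ATP, so that feedback could not operate. To check that phosphorylation held, run beads and released material together and compare BubR1's mobility between treatments.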